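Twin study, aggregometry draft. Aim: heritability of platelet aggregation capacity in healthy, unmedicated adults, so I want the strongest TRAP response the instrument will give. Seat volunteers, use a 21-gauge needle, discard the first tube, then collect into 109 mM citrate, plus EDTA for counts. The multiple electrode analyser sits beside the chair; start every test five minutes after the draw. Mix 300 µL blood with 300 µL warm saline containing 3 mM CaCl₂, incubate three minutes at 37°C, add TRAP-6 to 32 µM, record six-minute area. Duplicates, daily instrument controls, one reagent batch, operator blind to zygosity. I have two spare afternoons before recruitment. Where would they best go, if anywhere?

Your needle, discard tube and bedside analyser take care of most collection and transport artefacts, while duplicates, daily controls, one reagent batch and blinding cover the measurement. TRAP-6 at 32 µM is already near the top of its dose response, so I wouldn't spend an afternoon titrating it. Platelet count will influence the area, but you are recording that.

I am less comfortable treating citrated blood plus calcium as equivalent to blood with its calcium intact. At the usual one-to-nine ratio, your cuvette holds about 5.5 mM citrate against 1.5 mM added calcium, so recalcification is only partial. Aggregation depends on free calcium, and citrate generally gives smaller impedance responses than hirudin. The shortfall also needn't be equal across volunteers. Citrate stays mainly in the plasma, so a higher haematocrit means more concentrated plasma citrate, although dilution in the cuvette softens that effect. Because haematocrit is heritable, some twin resemblance could reflect the assay's chemistry.

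Blood at five minutes also isn't necessarily the same material as blood at thirty. Platelet responsiveness can shift just after collection, which is why these assays customarily include a rest. Fixing the interval makes the timing consistent, but it could consistently catch people before their response has settled, and they may settle at different rates. Neither duplicates nor instrument controls would reveal that. I can't tell from the protocol how large the effect would be, or whether it would be the same in both anticoagulants, and it matters when you want to call the result capacity.

Put both afternoons into one paired comparison in six to eight volunteers. Draw citrate and hirudin tubes from each, using plain saline as the hirudin diluent, and test at five, thirty and sixty minutes, keeping the tubes at room temperature. If your present condition matches the best within duplicate error, keep it. Otherwise, adopt the anticoagulant and interval giving the highest stable response, which I expect to be hirudin after about thirty minutes, and fix that for every twin.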